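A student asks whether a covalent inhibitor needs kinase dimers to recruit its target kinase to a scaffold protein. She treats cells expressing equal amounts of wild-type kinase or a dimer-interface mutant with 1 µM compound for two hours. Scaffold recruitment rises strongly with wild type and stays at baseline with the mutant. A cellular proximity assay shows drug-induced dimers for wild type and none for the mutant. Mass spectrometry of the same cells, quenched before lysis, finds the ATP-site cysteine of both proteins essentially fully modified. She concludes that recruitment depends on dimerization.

**Question 1. When would a silent interface mutant give a false impression of dimer dependence?**

It would do so when the mutant carries less drug than wild type. An interface substitution can weaken binding several-fold without touching the pocket, probably because the two sites are conformationally coupled. A dose that fills the wild-type pocket may then leave much of the mutant empty, and the response falls whether or not dimers matter. Equal expression cannot exclude this. When occupancy is unknown, you measure each compound's affinity for both purified proteins and extend the cellular dose range wherever the mutant binds more weakly.

**Question 2. Could that explain this student's result?**

It could not. The ATP-site cysteine is essentially fully modified in both proteins, in the cells and under the treatment used for the readout. Quenching before lysis means that the labeling took place in the living cells. Even if the mutant recognizes the compound less well or reacts more slowly, it was saturated by the time recruitment was measured. Purifying the proteins to compare affinities would not change her interpretation, and a higher dose has no more target sites to fill.

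**Question 3. How should she analyze and report the experiment?**

She should make the ordinary comparison. First, she subtracts each construct's vehicle signal from its treated signal. Second, she compares those increases across independent replicates, without scaling each construct to its own maximum. Third, she presents the expression, labeling and proximity data alongside them, showing that the mutant was present, occupied and unable to form detectable dimers.

She can then report that the loss of recruitment supports a dimerization requirement for this compound under these conditions. The word "supports" is appropriate because the evidence comes from one substitution. Her reading stands, and she can proceed with it.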